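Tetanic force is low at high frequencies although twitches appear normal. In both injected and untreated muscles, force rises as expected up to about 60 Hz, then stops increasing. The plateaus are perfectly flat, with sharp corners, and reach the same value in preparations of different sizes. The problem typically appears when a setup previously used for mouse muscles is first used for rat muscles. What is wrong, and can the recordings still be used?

The force signal is almost certainly clipping. Real tetani have rounded shoulders and scale with muscle size, so an identical flat ceiling means that the transducer, amplifier or digitiser has reached its limit. A mouse EDL produces roughly 0.3 to 0.5 N, whereas a rat EDL can give 2 to 3 N or more. Twitches look normal because they stay below the limit.

To find the cause, remove the muscle and hang increasing weights from the transducer (100 g gives 0.98 N) until the reading stops rising. Then lower the gain and repeat.

- If it stops at the same load, the transducer is out of range. Fit one rated for about 5 N, or 10 N for larger muscles. On a dual-mode lever, check the force limit setting first, since the arm yields above it.
- If it now reads heavier loads, the amplifier or digitiser was saturating. Keep the lower gain or widen the input range. A ceiling at exactly 5 or 10 V is a good clue.

Recalibrate afterwards, aiming for your largest tetanus to use no more than about 70% of full scale. Check the old transducer's zero and linearity too, because overload can damage it permanently.

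The recordings are partly usable, provided that calibration still holds.

- Twitches and low-frequency contractions that stay clearly below the ceiling are valid, as long as the baseline returned to normal between contractions.
- Clipped peaks are only lower bounds and cannot be reliably reconstructed. Matching plateaus are therefore no evidence that injected and untreated muscles are equally strong.
- Anything that depends on maximum force needs repeating, including specific force, twitch-to-tetanus ratio, normalised force-frequency curves and fatigue relative to a clipped starting value.

Before restarting the series, run one large untreated muscle and confirm that the raw traces are rounded at your highest frequency.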